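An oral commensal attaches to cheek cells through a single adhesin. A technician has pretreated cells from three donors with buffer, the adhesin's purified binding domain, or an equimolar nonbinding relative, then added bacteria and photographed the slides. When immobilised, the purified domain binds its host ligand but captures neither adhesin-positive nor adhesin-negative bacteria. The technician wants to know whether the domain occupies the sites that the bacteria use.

**Compare each donor's domain-treated cells directly with their buffer control. Which formula applies?**
Relative adherence is 100 × treated mean / buffer mean, using blinded counts.

**Is a different adhesin needed as the blocker?**
No. That precaution matters when a domain sticks to its counterpart on bacteria, potentially replacing the attachment sites it covers. This domain captures no bacteria when immobilised, so ordinary competition is appropriate.

**How should the result be read?**
A reduction with the binding domain alone supports shared sites. If nothing changes, titrate the domain before drawing conclusions.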